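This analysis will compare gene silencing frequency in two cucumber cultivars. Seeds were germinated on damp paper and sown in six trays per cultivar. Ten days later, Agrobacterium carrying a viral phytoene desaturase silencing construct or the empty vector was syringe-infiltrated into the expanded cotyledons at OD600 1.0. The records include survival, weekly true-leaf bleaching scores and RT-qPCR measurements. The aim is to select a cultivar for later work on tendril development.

The natural first step is to compare the proportion of treated plants that bleached in each cultivar, and that is the right analysis here. An OD600 of 1.0 would be a concern had germinated seeds been held in the bacteria for many hours. Silencing can then fall far below what a density near 0.4 achieves, and titration should precede any choice of cultivar. These plants were inoculated by syringe after emergence, so there was no prolonged seed exposure and the customary density stands.

The primary outcome will be the number of living plants with bleached true leaves at the final scoring, out of all plants given the silencing construct. We will fit a binomial model with cultivar as a fixed effect and tray as a random effect, reporting the contrast with its 95% confidence interval. Survival and any pallor in empty-vector plants will be reported separately.

Knockdown strength will be estimated from RT-qPCR relative to each cultivar's own empty-vector group. We will select the cultivar that yields more usable plants with confirmed knockdown.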